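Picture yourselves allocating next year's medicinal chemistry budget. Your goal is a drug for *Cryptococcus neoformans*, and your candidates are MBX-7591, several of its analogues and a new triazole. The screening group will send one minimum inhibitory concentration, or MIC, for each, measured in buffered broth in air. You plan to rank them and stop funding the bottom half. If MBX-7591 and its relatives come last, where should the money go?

You can't allocate it from that table. Against this yeast in broth, MBX-7591 looks nearly inactive in air, but in 5% CO2 its MIC is roughly 2 µg/mL. CO2 also makes the yeast more susceptible to triazoles. We can't assume the analogues behave like their parent, but if they do, you would be cancelling a whole active series.

So ask for two plates for every candidate you might cut. They should carry the same twofold dilutions, without fatty acid supplements, and receive cells from the same suspension. One sits in air and one in 5% CO2, both at 35°C for 72 hours. Read the lowest concentration without visible growth, using controls from the matching atmosphere. If those controls struggle or the pH moves, repeat with pH-matched medium or another isolate. Believe a shift when the CO2 value is reproducibly at least fourfold lower.

Now give your table two columns, because which one forecasts success in patients remains undecided. Keep compounds with useful potency in either column, and move the money away from those that fail in both.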